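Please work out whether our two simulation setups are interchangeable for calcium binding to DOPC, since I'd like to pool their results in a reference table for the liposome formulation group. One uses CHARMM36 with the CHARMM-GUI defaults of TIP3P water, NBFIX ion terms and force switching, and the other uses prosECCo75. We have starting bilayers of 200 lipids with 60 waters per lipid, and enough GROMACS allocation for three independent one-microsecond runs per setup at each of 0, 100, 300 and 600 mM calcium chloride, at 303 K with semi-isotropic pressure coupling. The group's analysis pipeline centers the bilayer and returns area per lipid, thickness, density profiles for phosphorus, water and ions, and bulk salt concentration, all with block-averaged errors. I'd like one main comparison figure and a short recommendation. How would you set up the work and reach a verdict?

My 12,000 waters will hold only about 22 calcium ions at 100 mM, so binding could substantially deplete the solution, and equal nominal concentrations need not mean equal exposure. The pipeline already reports bulk salt, which I can use as my horizontal axis. Slow ion exchange could make block errors optimistic, but three independent microsecond runs should reveal serious disagreement.

I am less comfortable with what the pipeline measures. Area, thickness and density profiles describe bilayer structure, and reading them as binding assumes that an ion's depth tells me what it touches. In a rough, hydrated interface, calcium attached directly to phosphate can sit at the same depth as calcium that keeps its whole water shell. That distinction is just where my setups could differ. NBFIX weakens contact by adjusting particular pair distances, whereas prosECCo75 scales charges. I could therefore get overlapping profiles and similar areas from different binding chemistry. I think that is a substantial risk, although I cannot predict its size.

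Checking costs no new simulation. From the saved coordinates, I can calculate calcium distances to phosphate and carbonyl oxygens, using each model's radial distribution minima to separate direct contacts from water-separated ones. Even agreement there would show only consistency between the models, leaving their accuracy open.

I'll run the 24 simulations with each model's own ion parameters, discard the period when binding is still drifting, and add that contact analysis. My main figure will show calcium per lipid against measured bulk concentration, with direct and water-separated binding in adjacent panels and uncertainty taken across replicates. I'll call the setups interchangeable only if the intervals on their differences fall within a tolerance fixed beforehand, say 20% of total binding, for both populations at every calcium level. Until then, my recommendation to the formulation group is to keep separately labeled columns.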